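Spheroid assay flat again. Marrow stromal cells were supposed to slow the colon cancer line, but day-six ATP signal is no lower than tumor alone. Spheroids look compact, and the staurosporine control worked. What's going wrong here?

Most likely the stromal cells are contributing ATP and hiding any drop in the tumor signal. The assay counts both populations, and staurosporine only shows that it can detect extensive killing. Stroma-only spheroids will indicate how big that contribution is, but subtraction is rough because stromal cells behave differently in a mixture.

The fix is a tumor-specific readout. Use luciferase or GFP-labeled tumor cells if you have them. Otherwise, pool six to eight spheroids per condition, dissociate them and count live EpCAM-positive cells by flow with counting beads, after confirming that your line expresses EpCAM. Keep the tumor input identical across conditions.

The next possibility is that the controls have plateaued by day six, letting slower spheroids catch up. Growth slows and cores become hypoxic as diameters approach 500 µm. Seed 500 to 1,000 tumor cells, replace half the medium every two or three days, and read on days two, four and six. Compact spheroids can also lyse incompletely, which flattens differences, so for ATP use a 3D reagent, shake hard for five minutes and wait another 25 before reading.

Third, the stroma may be too sparse or no longer active. These cells often gather in the core and dwindle while the tumor grows around them, so compactness says little about inhibition. Use early-passage cells and try 0.3, 1 and 3 stromal cells per tumor cell.

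One plate should separate these. Run tumor alone, stroma alone and the three ratios, with parallel ATP and tumor counts at each time point, plus a partly inhibitory dose of 5-FU to show that you can detect modest slowing. Fewer tumor cells with unchanged ATP means masking, an early gap that closes suggests a plateau, and an effect only at the top ratio points to dose.

If tumor counts stay equal across two or three stromal preparations, try a monolayer co-culture once, then accept the negative result. Marrow stroma often supports colon cancer growth, so there may be no inhibition to find.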